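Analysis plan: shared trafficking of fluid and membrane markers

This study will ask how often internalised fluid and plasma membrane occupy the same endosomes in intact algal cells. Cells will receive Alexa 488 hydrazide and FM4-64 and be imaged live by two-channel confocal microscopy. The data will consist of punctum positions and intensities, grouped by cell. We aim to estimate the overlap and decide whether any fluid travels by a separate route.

The primary estimate will come from cells loaded with both dyes in the cold. A short warm pulse alone could understate overlap, because unequal passage through the wall may let vesicles form before both dyes are available.

After ten minutes of chilling, cells will spend 45 minutes on ice in a mixture of 2 mM Alexa 488 hydrazide and 10 µM FM4-64, allowing diffusion without uptake. A ten-minute ice-cold wash and a 40-minute room-temperature chase will follow. We will verify that puncta are absent before warming and that cells recover afterwards. Warm-pulsed controls will have a matched chase.

The outcome for each cell will be double-labelled puncta divided by all Alexa-positive puncta. Pearson's coefficient will be listed separately, as it can be modest despite almost complete co-occurrence.

Mismatch largely removed by cold loading will be classed as a probable staining or detection effect. Separate routes will be proposed only if mismatch survives loading extended to a plateau and checks of detection limits. Since the treatments differ in both duration and temperature, we will not claim to have proved wall retention.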